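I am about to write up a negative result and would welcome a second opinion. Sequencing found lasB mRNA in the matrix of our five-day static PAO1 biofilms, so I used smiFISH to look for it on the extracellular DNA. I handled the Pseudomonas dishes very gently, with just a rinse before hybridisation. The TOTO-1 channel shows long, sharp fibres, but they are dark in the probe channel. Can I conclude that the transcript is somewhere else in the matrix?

You cannot conclude that yet. Well-preserved fibres tend to stay dark because their DNA is complexed with the RNA and keeps your probes out. You need to remove some of it while leaving enough to see.

Take four new unfixed dishes and add RNase-free DNase I at 0, 0.02, 0.05 or 0.1 mg/mL. The buffer is 100 mM Tris at pH 7.5 with 25 mM MgCl2, plus CaCl2. After 30 minutes at 37°C, rinse once with nuclease-free water and carry on with your formamide equilibration, hybridisation and staining.

If the RNA was hidden, expect severalfold more signal at 0.05–0.1 mg/mL. Settle on the least enzyme that clearly labels fibres without breaking them up, judging their shape against the zero-dose dish.

Then put a lasB knockout, scrambled probes and FLAP alone through that same treatment. Blank controls from undigested dishes tell you nothing about specificity. The supporting evidence is narrow and enzyme lots vary, so rely on your own dose series, and add sense-strand probes to check that you are not labelling newly exposed DNA.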